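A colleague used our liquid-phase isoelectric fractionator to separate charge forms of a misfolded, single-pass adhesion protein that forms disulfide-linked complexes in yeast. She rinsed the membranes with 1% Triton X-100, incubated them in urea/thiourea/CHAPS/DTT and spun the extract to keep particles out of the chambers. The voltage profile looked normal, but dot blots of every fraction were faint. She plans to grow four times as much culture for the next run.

Before scaling up, she should replace the Triton rinse. Whatever instrument does the focusing, that detergent can enlarge membrane-anchored aggregates so that they survive extraction and leave with the particles she spins out. She should prepare new membranes, rinse them without detergent or not at all, and put them straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Since support for this is limited, she should blot equal shares of extract and residue, boiling the residue in SDS with DTT, to confirm that the target now dissolves.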